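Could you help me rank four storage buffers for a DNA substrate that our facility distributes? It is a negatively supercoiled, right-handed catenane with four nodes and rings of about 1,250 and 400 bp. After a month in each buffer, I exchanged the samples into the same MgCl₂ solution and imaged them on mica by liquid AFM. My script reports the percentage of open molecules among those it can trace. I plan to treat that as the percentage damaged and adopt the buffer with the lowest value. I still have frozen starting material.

Your rings are linked right-handedly and deposited with magnesium, so your ranking could select the most damaging buffer. On this surface, small supercoiled DNA loses most of its plectonemes. The link itself induces positive writhe, allowing a nicked large ring to fold into a loop encircled by the small one. Negative supercoiling opposes that fold, so intact material can look more open.

1. **Establish the direction first.** Nick half of a starting aliquot, and verify both halves on a gel. Image them alongside nicked and supercoiled unlinked plasmids. If few plectonemes survive in the plasmids, expect nicking to increase catenane clustering.

2. **Repair the denominator.** Your script probably drops bunched molecules, which would hide damage. Before tracing, count crossing regions and their outgoing branches, and label every molecule open, taut, bow-tie, clustered or unclassified.

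3. **Verify the substrate.** Choose molecules with distinct crossings, sampled at 0.5–1 nm per pixel, whose lengths fall within about 7% of the design. The upper duplex at a crossing has the wider height profile at half maximum, measured along that duplex. Flag calls where 1 − (smaller width / larger width) is below about 0.26, adjusting this threshold against manual labels. Expect roughly half of four-crossing traces to contain an error, and test whether reversing the weakest call changes the link.

4. **Rank against your standards.** With C as the clustered fraction, calculate (C of sample − C of starting material) / (C of nicked standard − C of starting material). Provided the standards differ clearly, lower values suggest better preservation. Repeat the depositions to see whether the order holds.

5. **Confirm the winner by electrophoresis.** Shape is only an indirect measure of damage, and the proposed folding mechanism lacks independent confirmation. Recalibrate if you change the ring sizes, handedness or surface.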